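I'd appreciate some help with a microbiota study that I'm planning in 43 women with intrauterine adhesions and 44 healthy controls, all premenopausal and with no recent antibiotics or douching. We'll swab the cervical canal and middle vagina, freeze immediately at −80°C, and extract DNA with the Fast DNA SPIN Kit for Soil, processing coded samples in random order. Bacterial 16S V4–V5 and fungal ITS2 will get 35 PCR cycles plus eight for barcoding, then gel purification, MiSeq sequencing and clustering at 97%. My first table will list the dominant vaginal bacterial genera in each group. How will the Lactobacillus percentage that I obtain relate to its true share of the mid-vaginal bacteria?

A genus's share of reads depends on how readily its cells release DNA, how well that DNA amplifies, and how many 16S copies each cell carries.

Lysis matters because lactobacilli have thick Gram-positive walls, and a gentle extraction would undercount them. The FastDNA soil kit uses bead beating, however, which opens both lactobacilli and their usual vaginal competitors well. Provided that step is run as specified, a large loss is unlikely.

Amplification could inflate Lactobacillus if the primers missed its main competitors, as some V1-region primers do with Gardnerella. Standard V4–V5 primers cover Lactobacillus, Gardnerella, Prevotella and the other major vaginal genera reasonably well. The 43 total cycles can magnify small efficiency differences and reveal reagent contaminants, but mid-vaginal swabs usually carry enough bacteria to swamp that background. Clustering at 97% merges some Lactobacillus species without materially changing the genus total.

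Copy number gives the most predictable skew. Vaginal lactobacilli carry roughly four to seven copies, against about two in Gardnerella. With an illustrative twofold advantage, a true share of 99% would read as 99.5%, 90% as 95%, and 50% as 67%. This can change the leading genus in an evenly mixed sample, but most premenopausal women have communities that are either strongly dominated by Lactobacillus or clearly depleted of it, where the shift is smaller.

The Lactobacillus percentage should therefore track its true mid-vaginal share reasonably well, probably running a little high: roughly a few points in dominated samples and group means, and up to 10–20 points in mixed samples rich in Gardnerella. The method is suitable for the planned table of dominant genera, with the values labelled as relative abundance of bacterial 16S reads.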